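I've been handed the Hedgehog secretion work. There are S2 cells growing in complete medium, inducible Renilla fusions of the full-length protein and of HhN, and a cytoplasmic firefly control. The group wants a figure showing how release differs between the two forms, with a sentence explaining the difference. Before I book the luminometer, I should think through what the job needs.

Normally I would induce in ordinary medium, divide the medium signal by the lysate signal, and credit any shortfall in full-length Hh to its lipid anchor. But that assumes the protein has acquired the anchor. Cholesterol is a reactant in Hh self-cleavage, fly cells can't make it, and serum may not keep up with overexpression. I could be counting precursor stuck in the ER as mature protein held on the membrane.

So my first purchase is water-dispersible cholesterol. With a 250× stock, 4 µL per mL gives me 1×. I'll start when transfection is finished, keep it in every feed for five days, then give 36 hours in fresh medium with cholesterol and 100 µM copper sulfate to drive the metallothionein promoter. If I have to shorten the experiment, I'll start supplementing before transfection. HhN gets identical treatment.

I don't know what our serum provides, so I'll first try 0, 0.5×, 1× and 2×. I'd like carrier alone too, in case it changes release. Blotting lysates for the signalling domain should show processed fusion near 56 kDa and any precursor near 80 kDa. From those I get f = processed/(processed + precursor), and I'll take the smallest dose that puts f on its plateau without hurting the cells.

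Then I can measure R = medium activity/lysate activity, watching firefly for cell health. What would convince me there had been a shortage? Both f and R should climb for full-length Hh, with no rise in R for HhN.

For leftover precursor I'll calculate R/f, which only works if the two forms are equally bright and only the cleaved one gets out. The dose and f belong in the figure beside R.

My explanatory sentence must stay modest. HhN collects in the ER and Golgi and traffics differently, so even the corrected gap won't measure anchor strength. My blot also won't tell me whether the protein is palmitoylated.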